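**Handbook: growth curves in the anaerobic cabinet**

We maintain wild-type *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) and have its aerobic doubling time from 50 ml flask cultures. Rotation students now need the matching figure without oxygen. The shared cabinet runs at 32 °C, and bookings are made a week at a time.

1. Book a pilot week first. Anaerobic EMM can support roughly aerobic rates at 37 °C, but failure has also been reported. The disagreement between laboratories is unexplained, so warming the cabinet is no assured remedy.
2. Prepare EMM and yeast extract with supplements (YES), the positive control. Omit ergosterol, since this species substitutes hopanoids for sterols.
3. Start aerobic overnights in each medium at 30 °C.
4. In the cabinet, passage each into its own medium, purged of oxygen, until exponential growth ends. This dilutes lipids made in air, which could make an unsuitable medium look adequate.
5. Inoculate fresh flasks from these precultures and follow optical density (OD) at 32 °C alongside aerobic flasks. The test must match your working conditions.
6. Include anaerobic *S. pombe*, because its continued growth would suggest oxygen contamination.
7. If EMM works only in air while anaerobic YES grows, the failure is specific to the medium. Change to YES or buffered, supplemented yeast nitrogen base, both tested options.
8. Calculate doubling time as ln(2) divided by the exponential slope of ln(OD) against time.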